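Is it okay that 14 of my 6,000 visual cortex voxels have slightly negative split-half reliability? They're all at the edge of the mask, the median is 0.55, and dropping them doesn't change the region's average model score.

Yes, that's fine. Split-half reliability is a noisy estimate, so a voxel with little or no stimulus-driven signal will land slightly below zero about as often as slightly above it. The edge of the mask is just where you'd expect such voxels, because they often include white matter or CSF and are more affected by small head movements. Fourteen out of 6,000 is about 0.2%, and a median of 0.55 indicates a healthy signal across the region.

Since dropping them doesn't change the average model score, I'd keep the mask as you defined it and carry on. If you already had a reliability threshold planned, apply it as planned, ideally using data separate from those on which you score the model. There's no need to invent one for these voxels.

The one place they can be a nuisance is in normalising each voxel's score by its noise ceiling, since a negative reliability has no real square root and a value near zero can inflate the ratio. If you do that, divide the region's mean score by its mean ceiling, or restrict the voxelwise ratios to voxels above a modest reliability, such as 0.1.

For the methods, it's enough to say that median split-half reliability was 0.55, that 14 voxels at the mask edge had slightly negative values, and that excluding them left the regional score unchanged.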